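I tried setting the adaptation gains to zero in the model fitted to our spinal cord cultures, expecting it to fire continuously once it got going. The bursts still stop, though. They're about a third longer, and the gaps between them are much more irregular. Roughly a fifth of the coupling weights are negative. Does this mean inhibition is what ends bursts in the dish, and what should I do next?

Not by itself. You've shown that the model can end bursts without its adaptation terms, and my best bet is that random fluctuations are ending them, possibly helped by the negative weights. A chance dip in spiking can collapse recurrent activity. That's more likely if you use negative binomial counts and a saturating nonlinearity, since large counts add little drive near saturation while runs of empty bins remove it. Longer bursts and irregular gaps fit that picture, with adaptation normally hastening the end and setting the recovery time. Negative fitted weights also needn't be inhibitory synapses, since they can absorb refractoriness, synaptic depression or shared input.

First check that no negative self-history filter or depression term survived, as either could still act as adaptation. Then, keeping adaptation off, zero the negative couplings and simulate a few hundred bursts across several seeds. If bursts still stop, those weights aren't necessary. Continuous firing is less informative, because you've also raised net excitation, so repeat with the positive weights scaled down to restore each unit's mean input during bursts.

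Next, restore the weights and restart from mid-burst states, feeding back expected counts instead of sampled spikes. If activity now stays high, noise was ending the bursts. If it still collapses, look for delayed negative feedback or excitation too weak to sustain firing. A roughly exponential tail in the durations from your noisy runs would also support chance termination. If your counts are negative binomial, also try Poisson draws without refitting, so the couplings stay the same. Longer bursts would suggest the extra variance helps end them in your model.

In the dish, block both glycine and GABA-A receptors, since spinal cultures use both. About 1 µM strychnine plus 10 µM gabazine is a reasonable start. Record 20 to 30 minutes each of baseline, drug and washout, with vehicle controls, allowing about ten minutes to settle after each change. Strychnine washes out slowly, so recovery may be partial.

Disinhibited spinal cultures typically keep producing discrete bursts, so I'd expect yours to lengthen but still end. That would mean fast inhibition shapes bursts without being required to stop them, leaving synaptic depression and intrinsic mechanisms, such as sodium pump currents, to test next.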